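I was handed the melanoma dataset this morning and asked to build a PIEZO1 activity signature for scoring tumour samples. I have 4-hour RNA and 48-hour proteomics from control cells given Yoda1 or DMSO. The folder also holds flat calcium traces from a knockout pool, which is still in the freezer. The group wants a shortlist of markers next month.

Those traces can't validate my markers, and I could end up scoring tumours on unrelated drug effects. Slow responses often disappear in knockouts, but proteins can keep responding despite blunted early transcripts. Reports conflict, so I'll check ours.

I'll repeat both harvests in knockout and scrambled cells with matched DMSO, three times independently. Each marker gets R = knockout log fold change / control log fold change, with an interval. I'll shortlist strong responders with R near zero. I won't label the rest off-target without validated null clones, since our pool may retain functional cells.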